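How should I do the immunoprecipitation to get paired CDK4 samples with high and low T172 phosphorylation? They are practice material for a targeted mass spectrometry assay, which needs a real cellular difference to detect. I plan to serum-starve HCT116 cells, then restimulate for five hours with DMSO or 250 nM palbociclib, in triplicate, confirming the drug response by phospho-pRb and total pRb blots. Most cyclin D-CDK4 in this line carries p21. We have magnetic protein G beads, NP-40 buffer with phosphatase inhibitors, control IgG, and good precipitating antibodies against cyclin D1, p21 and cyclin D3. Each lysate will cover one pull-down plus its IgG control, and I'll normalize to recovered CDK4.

The three antibodies will all bring down CDK4, but they sample different populations of it, and those need not respond alike to palbociclib. The drug occupies the ATP site, whereas T172 is phosphorylated by a separate activating kinase. A fall in phospho-pRb therefore shows that CDK4/6 is inhibited without showing that T172 phosphorylation has fallen. You need a pool in which the two are linked.

For p21-bound CDK4 there is a plausible link. Bound p21 hinders activating phosphorylation, and phosphorylation of p21 by active CDK4 and CDK2 helps relieve that hindrance. Serum restimulation should engage this feedback and palbociclib should interrupt it, giving higher T172 occupancy with DMSO and lower occupancy with drug.

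Complexes without p21 lack that dependence. Palbociclib can even stabilize phosphorylated, p21-free cyclin D3-CDK4, so a cyclin D3 pull-down risks a flat or reversed difference despite perfect pRb blots. Cyclin D1 is a better candidate, given how much of the complex carries p21 in your line, but it still collects both bound and free forms, which could dilute the contrast. Combining antibodies would mix the pools further. Anti-p21 selects the population you want, and since that is the majority, yield should be reasonable.

The drug could change how much CDK4 associates with p21, but normalizing to recovered CDK4 deals with unequal recovery. The p21 antibody will also collect CDK2 and some CDK6, whose activation-loop peptides differ in sequence and can be distinguished by your targeted assay. Your phosphatase inhibitors and IgG controls already address loss during handling and nonspecific binding.

I would use anti-p21 on protein G for every lysate, with its matched IgG, and expect DMSO to be high and palbociclib low. The size of that difference is uncertain, so before using the samples to judge your assay, run a little of each eluate on a Phos-tag or two-dimensional gel and blot for CDK4. If the phosphorylated form drops with drug, use the pairs. If it doesn't, remake the low samples from starved, unstimulated cells and confirm that contrast the same way.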